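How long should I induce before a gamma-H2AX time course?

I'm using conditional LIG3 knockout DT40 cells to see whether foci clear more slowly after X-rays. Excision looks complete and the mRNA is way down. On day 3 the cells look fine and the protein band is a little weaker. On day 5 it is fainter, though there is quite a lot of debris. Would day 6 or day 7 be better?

That day 5 debris is the giveaway. LIG3 is essential, and these cells enter apoptosis around day 4, which itself generates gamma-H2AX. Your healthy day 3 cells have probably already lost their LIG3 activity, because it crashes by days 2 to 3 while the band hangs on.

Not every lab finds the same thing, so test your line. Make whole-cell extracts daily and at day 3.5, tracking apoptosis too. Give 0.5 to 2 µg an hour at 25°C with 50 ng of sticky-ended linear plasmid in ligation buffer containing 10 mM MgCl2 and 1 mM ATP. Deproteinize, run a gel, and compare products/(products + linear substrate) with dilutions of uninduced extract. You can skip any pulldown, since this joining is mostly LIG3's work. Truly depleted extract stays dead at 5 µg and revives with about 5 ng of purified LIG3.

Irradiate once joining is gone and the cells are still healthy, typically on day 3 or 3.5, band or no band. Foci may well clear normally, because LIG4 and LIG1 still repair breaks in living cells.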